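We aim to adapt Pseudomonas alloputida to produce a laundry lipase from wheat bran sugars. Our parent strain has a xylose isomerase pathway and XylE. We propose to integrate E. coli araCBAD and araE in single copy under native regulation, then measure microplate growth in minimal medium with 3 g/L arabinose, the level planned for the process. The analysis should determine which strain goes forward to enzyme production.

The primary comparison will be between the proposed strain and one carrying araCBAD without araE or its promoter. In P. taiwanensis with an equivalent xylose module, araE causes long, clone-dependent lags on arabinose even as a single native copy, and omitting it gives prompt growth. The same may hold in P. alloputida. Since results from different groups are mixed, our own comparison will decide the matter. Testing only the full cassette could not tell us whether araE helps or harms.

We will grow three independent clones per design side by side on 3 g/L arabinose, from glucose precultures adjusted to equal density. The parent will serve as a negative control. Readings will continue for up to seven days, with evaporation controlled. Glucose wells will confirm viability only, as they would not expose this defect.

For each well, we will fit a line to the natural logarithm of blank-corrected optical density during exponential growth. Its slope is the growth rate, and the time at which it crosses the starting log density is the lag. We will report both for every clone, along with the range of lags within each design. Wells that never start will be retained as having lags longer than the run.

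Late growth will not count as evidence that the construct works, because one arabinose batch can select mutants. To follow up such cultures, we will isolate and retest colonies, sequence fast growers from independent wells, and recreate candidate changes in the unevolved parent.

If both designs grow poorly, we will examine enzyme activity as well as uptake before altering expression. Where uptake proves limiting, we will explore low, stepped transporter expression, which might relieve it.

The araCBAD strain will advance to lipase production unless araE gives a consistent advantage across clones.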